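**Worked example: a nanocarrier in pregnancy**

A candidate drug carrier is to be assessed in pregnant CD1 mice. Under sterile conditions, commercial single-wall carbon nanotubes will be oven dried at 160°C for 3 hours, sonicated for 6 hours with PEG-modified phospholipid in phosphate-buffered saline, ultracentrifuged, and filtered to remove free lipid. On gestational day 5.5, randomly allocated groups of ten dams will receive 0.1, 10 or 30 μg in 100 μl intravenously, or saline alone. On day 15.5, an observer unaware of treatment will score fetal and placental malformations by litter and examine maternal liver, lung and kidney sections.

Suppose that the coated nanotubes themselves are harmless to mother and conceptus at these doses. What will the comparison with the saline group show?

If harmless nanotubes appeared to damage these pregnancies, the likeliest culprit would be something that travelled with them and was absent from the saline. Endotoxin is the obvious candidate. Sterility doesn't exclude it, 160°C for three hours is not assured depyrogenation, and the lipid and buffer are added after heating. It would also rise with dose, giving you a convincing dose response despite clean controls.

The amount needed makes that unlikely, though. Disrupting mouse pregnancy with one injection generally takes, very roughly, tenths of a microgram to several micrograms of lipopolysaccharide. Even 0.1 μg would be about 0.3% of your highest nanotube dose, or roughly 1,000 endotoxin units in 100 μl. That is gross contamination for heated nanotubes handled with sterile reagents. Traces sufficient to register in a sensitive assay are plausible, but would fall far short of this. An endotoxin assay with a spike recovery check, since nanotubes can interfere, would document the margin.

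Other leftovers from preparation could also escape the saline comparison, such as free PEG-lipid or aggregates that lodge in the lung. However, your filtration removes most free lipid, the remainder is generally well tolerated at these quantities, and ultracentrifugation removes large bundles and dense debris. Either step would have to fail badly to produce lesions.

You should therefore expect all three dose groups to resemble the saline group, with no dose-related increase in fetal or placental malformations and no treatment-related damage to maternal liver, lung or kidney. Occasional resorptions or an isolated abnormal fetus may appear in any group as normal CD1 background. You might see some nanotube pigment in liver macrophages at the highest dose, which alone would indicate uptake without establishing injury.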